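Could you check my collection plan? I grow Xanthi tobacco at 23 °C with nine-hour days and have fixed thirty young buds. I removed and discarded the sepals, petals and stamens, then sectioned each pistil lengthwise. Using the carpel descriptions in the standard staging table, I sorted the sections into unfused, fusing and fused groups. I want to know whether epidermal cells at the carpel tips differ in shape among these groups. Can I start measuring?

Yes, your groups suit your question. Carpel appearance causes trouble when it is used to predict the anatomy of another organ. Tobacco carpels stay unfused for days, during which the anthers acquire an inner tapetum, so an unfused group can contain several anther stages. You are measuring the carpels themselves, and you have seen their fusion state in the same sections. Nothing in your comparison depends on two organs keeping pace.

Proceed with the groups you have.

1. Choose sections that pass through the tips in a comparable plane, since oblique cuts distort cell shape.
2. Define a consistent region at each tip, and measure the height and width of its epidermal cells.
3. Average the height-to-width ratios within each pistil, because cells from one pistil are not independent replicates.
4. Compare those averages among the three groups, allowing for plant identity if several buds came from one plant.

Report the results under your existing labels of unfused, fusing and fused, and show a representative section of each.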